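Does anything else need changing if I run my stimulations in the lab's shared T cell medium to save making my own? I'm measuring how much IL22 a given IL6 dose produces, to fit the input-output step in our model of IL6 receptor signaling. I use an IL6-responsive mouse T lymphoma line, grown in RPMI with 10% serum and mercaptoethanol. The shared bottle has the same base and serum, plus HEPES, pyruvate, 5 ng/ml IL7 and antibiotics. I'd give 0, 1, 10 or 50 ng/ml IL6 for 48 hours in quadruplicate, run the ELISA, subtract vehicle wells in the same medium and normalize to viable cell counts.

The base and serum match, so the largest usual source of variation between media is absent. HEPES, pyruvate and routine antibiotics are unlikely to reshape an IL6 response much. Mercaptoethanol is not clearly included in the shared bottle, but that alone would be easy to remedy.

IL7 is harder to dismiss. At 5 ng/ml it is an active cytokine dose, signaling through JAK1 and JAK3 to STAT5, while IL6 drives IL22 largely through STAT3. These pathways can cooperate or compete at target genes, and can affect each other through SOCS feedback. Does this lymphoma respond to IL7? That is not established, but some T lymphoma lines do, and growing without IL7 does not show that the receptor is absent.

Would subtracting vehicle wells take care of it? That removes whatever IL22 the medium induces by itself. It cannot remove a change in the response to IL6. If IL7 induced nothing alone but doubled the output at 10 ng/ml IL6, the vehicle wells would look clean and the quadruplicates could agree closely, while the fitted gain would be wrong. Normalizing to viable cells helps with differences in growth or survival, but leaves altered secretion per cell untouched.

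That risk matters because the size and shape of the curve are the very things entering your model. Any IL7 contribution over those 48 hours would be attributed to IL6 receptor signaling, with nothing in this design to reveal it.

Is a comparison of the two media worthwhile? It would cost extra cultures and ELISA wells to avoid a few minutes of preparation, and you have no need to characterize IL7 here.

Make up your usual RPMI with 10% serum and mercaptoethanol, and run the stimulations in that, keeping the doses, replication and analysis as planned.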